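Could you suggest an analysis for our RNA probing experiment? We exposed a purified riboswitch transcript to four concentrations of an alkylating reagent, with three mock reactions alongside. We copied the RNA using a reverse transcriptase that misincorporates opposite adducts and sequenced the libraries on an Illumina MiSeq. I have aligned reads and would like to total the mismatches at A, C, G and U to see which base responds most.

Those totals will answer your question. They can mislead in R9.4.1/Guppy direct RNA sequencing, where modified cytidine can raise errors mainly at uridine. Your MiSeq read DNA copies, however, and the added mismatches arise where the enzyme met an adduct.

Trim primers and filter low-quality calls. For each reference base, divide total mismatches by total matches plus mismatches, subtract the mock rate, and plot against concentration. Report the base whose increase is largest and exceeds the variation among mocks. Describe it as the strongest detectable response, since some adducts are copied without error.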